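A mixture goes on changing for as long as its enzymes can reach their substrate. Medicago roots bathed in the chitin fragment CO8 chop it into weaker signals within minutes. They experience less than the intended dose, and so seem less sensitive than they are.

Mouse blood left on ice for two hours can lose most of its plasma arginine while ornithine climbs, probably through the enzyme arginase. Tubes change unequally, which defeats any fixed correction. In each case, the original compound gives way to its products unnoticed.

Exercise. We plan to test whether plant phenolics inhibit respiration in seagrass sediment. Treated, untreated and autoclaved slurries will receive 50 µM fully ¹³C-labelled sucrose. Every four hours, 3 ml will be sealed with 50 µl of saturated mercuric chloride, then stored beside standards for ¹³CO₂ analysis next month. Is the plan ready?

Solution. The stored vials also keep enzymes and substrate together, allowing further conversion. Sucrose corresponds to CO8 or arginine, and ¹³CO₂ to ornithine. Inhibited slurries leave more sucrose available, and its later respiration could make the phenolics look harmless. Neither autoclaved controls nor standards would show this, since they lack living cells.

The plan needs an addition, because heavy mercury dosing doesn't guarantee that metabolism ends. Freeze 2 ml unpoisoned at once at each time point, including zero, and assay the remaining labelled sucrose. Multiply the loss by twelve, its carbon count. Before comparing treatments, remove and report vials whose excess inorganic ¹³C surpasses that figure beyond measurement error.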